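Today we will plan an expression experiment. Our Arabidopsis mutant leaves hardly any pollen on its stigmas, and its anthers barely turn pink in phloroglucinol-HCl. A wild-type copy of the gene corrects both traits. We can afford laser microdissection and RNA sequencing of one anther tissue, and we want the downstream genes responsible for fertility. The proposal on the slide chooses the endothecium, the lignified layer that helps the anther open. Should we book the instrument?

Nobody has seen these anthers stay shut. Phloroglucinol mainly detects coniferaldehyde residues, so nearly unstained anthers can retain lignin autofluorescence and open normally while their pollen aborts. You could sequence the wrong tissue. Complementation offers no protection, because one gene can affect both traits independently.

First section stages 11 to 13, Alexander-stain intact anthers, and image endothecium autofluorescence, using at least three plants each of mutant and wild type. Closed or late anthers holding purple grains support your proposal. Timely opening with green, collapsed grains should redirect you towards pollen development.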